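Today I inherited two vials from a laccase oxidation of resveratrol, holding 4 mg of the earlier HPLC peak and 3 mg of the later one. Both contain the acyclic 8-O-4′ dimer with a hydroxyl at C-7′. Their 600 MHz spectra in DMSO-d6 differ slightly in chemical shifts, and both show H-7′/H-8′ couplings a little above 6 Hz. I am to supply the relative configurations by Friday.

The neolignan rule would tempt me to call both threo, but erythro gives this same coupling in DMSO. I cannot rank them by a tenth of a hertz, and ROESY will not break the tie.

The carbons should do that. I will acquire both spectra under the same conditions, using HSQC and HMBC to find C-7′ around 76 ppm and C-8′ around 83–84 ppm. If one vial is higher at both positions by roughly 0.5–1 ppm, I will pencil it in as threo.

That margin is slim, so I will also put a portion of each into acetone-d6. There I expect threo near 7 Hz and erythro slightly below 6 Hz. I must take those values from H-8′ to avoid the extra hydroxyl splitting on H-7′. I must also keep the solvents apart in my table, since acetone can push erythro's carbons past threo's DMSO values.

If the downfield vial has the larger acetone coupling, I will report it as threo, based on NMR precedent without crystallographic proof. If not, both labels stay tentative.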